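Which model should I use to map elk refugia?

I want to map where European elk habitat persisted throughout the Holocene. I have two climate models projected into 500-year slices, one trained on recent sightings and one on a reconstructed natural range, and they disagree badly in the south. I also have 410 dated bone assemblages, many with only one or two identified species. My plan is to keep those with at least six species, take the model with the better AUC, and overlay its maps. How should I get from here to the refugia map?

Your refugia depend on which model wins, so first check that the winner survives different species cutoffs.

Keeping rich assemblages may remove false absences, but it also changes which places you test. If rich sites, including those without elk, lie mostly in predicted-suitable areas, you discard easy true negatives along with missed presences. Specificity, the true skill statistic (TSS) and AUC can then fall while sensitivity and precision rise, although the maps have not changed. Evidence for this pattern is narrow, so check it in your data.

1. Fix each model's threshold on modern data. Assign each fossil record to every slice its date range overlaps. Make sure your test fossils were not used to reconstruct the natural range.
2. Compare the shares of poor and rich sites predicted suitable, separately for presences and absences. A higher share at rich absences means specificity will fall. A higher share at rich presences means sensitivity will rise.
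3. Score all sites, then raise the minimum one species at a time to about five or ten, stopping if either class becomes scarce. Report counts and prevalence, since rising prevalence alone lifts precision, F2 and Sørensen.
4. At each cutoff, calculate AUC and count true positives (a), false positives (b), false negatives (c) and true negatives (d). Sensitivity is a/(a+c), specificity is d/(b+d), and TSS is their sum minus one. Precision is a/(a+b), Sørensen is 2a/(2a+b+c), and F2 is 5a/(5a+b+4c).
5. Rank the models within each cutoff. Favour sensitivity, F2 and Sørensen, because even rich assemblages can miss elk.
6. Guard against overprediction by checking modern fit, fossil TSS and AUC, and the scores from predicting elk everywhere. Expect fossil scores well below modern ones.

If one model leads throughout, overlay its slices to find persistently suitable cells. If the lead switches, map both and report the southern refugia as unresolved.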